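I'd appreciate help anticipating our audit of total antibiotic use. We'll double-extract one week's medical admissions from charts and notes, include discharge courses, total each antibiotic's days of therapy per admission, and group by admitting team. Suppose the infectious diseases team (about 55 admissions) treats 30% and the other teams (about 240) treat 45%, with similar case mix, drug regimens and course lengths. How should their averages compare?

I start with what goes into each average. Untreated admissions contribute zero, so mean days of therapy per admission equals the fraction treated multiplied by the mean days of therapy among those treated. The unequal group sizes affect precision, but dividing by admissions removes their effect on the expected averages.

I wonder whether counting each drug separately could distort the comparison. Two antibiotics for five days score ten days of therapy, so a team that favours combinations can look like a heavier user while treating no more patients. To cancel the gap here, the infectious diseases team would need to accumulate 50% more drug-days per treated patient, for instance by adding a second drug throughout half its courses while everyone else used one. With similar regimens and course lengths, that isn't happening. Combinations raise both averages by about the same factor, and counting them is appropriate for total antibiotic use. Including discharge courses also means that earlier discharge won't hide treatment.

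Then I consider how much one week can show. The infectious diseases average rests on only 16 or 17 treated patients, against about 108 elsewhere. If a typical treated patient receives roughly eight days of therapy, the expected gap amounts to about 65 drug-days across those 55 admissions. One six-week course could noticeably narrow it, and two could close it. That makes the observed ratio imprecise, but with similar case mix and course lengths I have no reason to expect long courses to cluster in that team.

I therefore expect the infectious diseases team to average about two-thirds as many days of therapy per admission as the other teams, since 30 divided by 45 is 0.67. Using my illustrative eight days, that would be 2.4 against 3.6. Its use should be about one-third lower because it treats fewer of its admissions, while averages among treated patients should be similar.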